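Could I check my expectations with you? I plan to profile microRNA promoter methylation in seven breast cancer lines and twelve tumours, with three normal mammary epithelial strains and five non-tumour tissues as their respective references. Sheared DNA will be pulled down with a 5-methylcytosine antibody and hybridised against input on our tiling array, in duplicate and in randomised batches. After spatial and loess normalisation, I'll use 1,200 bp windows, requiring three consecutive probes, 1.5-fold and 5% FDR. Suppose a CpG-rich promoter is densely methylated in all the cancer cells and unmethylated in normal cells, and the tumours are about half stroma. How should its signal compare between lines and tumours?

Let's count molecules first. In a line, essentially every copy of this promoter is methylated. In a tumour, about half are, assuming the stroma is unmethylated there. Aneuploid cancer cells may raise that share: triploid cells mixed equally with diploid stroma supply 60% of the DNA.

Could antibody saturation erase the difference? Our promoter is a tiny fraction of the methylated DNA competing for antibody, and that bulk, largely repeats, is broadly similar between samples. Even with limiting antibody, each densely methylated fragment has a similar chance of capture, so half as many fragments gives about half the recovery.

Next we check whether dilution loses the call. As rough examples, eightfold enrichment over normal becomes 4.5-fold, and fourfold becomes 2.5-fold. Only a line signal of about twofold or less falls to your 1.5-fold cutoff. A densely methylated, CpG-rich promoter should usually exceed that, even with some compression from normalisation.

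So we expect enrichment in both, with tumours showing about half the lines' excess over their reference on a linear scale, or roughly 0.5 to 1 log2 unit less. The promoter should usually be called in both, and the weaker tumour signal reflects stromal dilution.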